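**Handout: Present but out of reach**

A binding reagent finds only the sites that it can reach, so an obstructed target seems scarce.

In fixed brain, antibodies against the reporter GFP can light up neurons while barely marking astrocytes that also make it. Fixation probably hides binding sites, dropping these thinner cells below detection. Heating the sections brings them into view.

On nanoparticles, ligands tethered no farther out than the surrounding polymer coat capture protein poorly, even with protein in excess. Neighbouring chains probably bury them, and a shorter coat improves binding. In both cases, weak binding conceals a target that is there.

**Exercise**

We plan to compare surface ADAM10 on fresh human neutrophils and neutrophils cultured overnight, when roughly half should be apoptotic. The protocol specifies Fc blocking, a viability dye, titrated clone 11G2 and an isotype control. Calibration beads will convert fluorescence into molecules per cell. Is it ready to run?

**Solution**

The count depends on one site being equally reachable on two different surfaces, and will run low wherever access is worse. The 11G2 epitope corresponds to the tethered ligand, the apoptotic membrane to the coat, and aged neutrophils to the overlooked astrocytes. Ageing could falsely appear to strip away ADAM10, and neither beads nor isotype would reveal the error.

On apoptotic T cells, 11G2 staining almost vanishes while ADAM10-dependent shedding increases, probably because exposed phosphatidylserine draws the epitope toward the membrane. This clone alone therefore cannot compare live and apoptotic cells, although the effect in neutrophils remains a suspicion.

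Before running, sort intact annexin V-positive and negative neutrophils. Label equal numbers with membrane-impermeant biotin on ice, capture with streptavidin, and immunoblot denatured samples for mature ADAM10. If 11G2 staining falls much further than the band, use the blot for abundance.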